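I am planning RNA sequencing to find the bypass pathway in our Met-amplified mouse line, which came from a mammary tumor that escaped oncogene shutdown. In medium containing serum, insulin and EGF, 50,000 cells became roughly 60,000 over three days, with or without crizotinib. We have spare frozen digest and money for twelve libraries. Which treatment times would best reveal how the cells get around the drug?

First establish that there is a bypass to find. Your untreated cells managed about a quarter of a doubling, leaving the drug almost nothing to suppress. Extra Met copies do not always remove the need for hepatocyte growth factor (HGF), and your medium may not compensate for its absence.

Thaw the digest directly into medium with 250 ng/mL HGF, keeping a small unsupplemented flask. Verify by normalized qPCR that early passages retain the tumor's amplification, and bank them.

Next, run vehicle, HGF, 500 nM crizotinib and the combination for three days, including a non-amplified line. Express growth as log2(final count/starting count), pair each drug arm with its own control, and confirm that phospho-Met follows ligand and inhibitor.

If crizotinib abolishes HGF-driven growth, the cells are sensitive. Your twelve libraries could then describe the Met response, using those four conditions in triplicate. Pursue a bypass if proliferation continues with Met inhibited.

Findings on HGF dependence are sparse and inconsistent across groups, so let this pilot decide.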